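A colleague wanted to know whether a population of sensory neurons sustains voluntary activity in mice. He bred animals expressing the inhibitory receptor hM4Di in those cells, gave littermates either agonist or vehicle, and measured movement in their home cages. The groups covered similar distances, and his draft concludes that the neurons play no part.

Comparing agonist with vehicle is standard, but it misses any impairment caused by carrying the receptor. Both groups might already be underactive. He should give nonexpressing littermates both treatments, record undisturbed animals during their active phase, and first compare the two vehicle groups. A deficit there makes his null inconclusive and calls for lower expression or another line. Matching baselines, with no agonist effect in nonexpressers, would validate his comparison. The precedent, uninduced miniSOG in worms, is inconsistent across labs, so only this check will tell him about his mice.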